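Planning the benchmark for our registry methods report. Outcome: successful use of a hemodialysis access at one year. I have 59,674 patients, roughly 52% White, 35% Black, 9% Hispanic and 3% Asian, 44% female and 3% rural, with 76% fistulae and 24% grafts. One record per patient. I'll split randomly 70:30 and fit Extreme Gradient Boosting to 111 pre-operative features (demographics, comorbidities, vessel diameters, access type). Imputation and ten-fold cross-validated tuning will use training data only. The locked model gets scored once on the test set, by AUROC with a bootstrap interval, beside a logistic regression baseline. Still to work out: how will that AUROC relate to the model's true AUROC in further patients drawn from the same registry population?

Let's follow one patient through. She contributes one record and lands at random in training or test. If she is among the roughly 17,900 test patients, she influences neither imputation nor tuning, and is scored once by a locked model. From the model's side, she is just like the next patient drawn from this population.

Suppose she is Asian or rural, or has a graft. Pooled training might serve her less well, and the overall score could hide that, especially for groups with only about 540 test patients. But to bias our estimate, the test mix would have to differ from the target mix, and random splitting matches them apart from chance. Any weak subgroup performance enters both AUROCs equally. Likewise, she may share a surgeon with training patients, but so will further patients from this population.

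We should therefore expect the test AUROC to be an essentially unbiased estimate of the locked model's true AUROC, about equally likely to fall above or below it. Assuming reasonably balanced outcomes, the 95% bootstrap interval should be roughly ±0.005 to ±0.01, and no optimism correction is needed. Performance within subgroups or in other settings is a separate question.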